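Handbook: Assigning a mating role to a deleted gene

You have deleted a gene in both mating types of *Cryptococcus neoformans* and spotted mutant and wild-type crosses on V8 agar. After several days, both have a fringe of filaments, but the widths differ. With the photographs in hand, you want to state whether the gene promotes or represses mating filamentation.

Late fringes can give the opposite of the right answer. A cross lacking a repressor may filament by about 8 hours yet finish with the thinner fringe.

1. Mix partners equally, match counts across strains, and dilute until cells lie apart but wild type still filaments. This makes individual filaments countable.
2. Tilt the suspension across slides thinly coated with V8 agar. Keep them moist at 26°C under matched lighting so that conditions are comparable.
3. Look at about 8–9, 18 and 44 hours. The first look must come while wild type has few or no filaments, or you may miss a head start.
4. Photograph the sparse interior at 100–200× and calculate filaments per cell in similarly dense fields. Record edges separately, because their advantage can vanish.
5. Read earlier onset with more interior filaments as loss of a repressor. Later onset with fewer supports a promoting role.

Results vary between laboratories, so run ordinary spots alongside and check that overexpression has the opposite effect.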